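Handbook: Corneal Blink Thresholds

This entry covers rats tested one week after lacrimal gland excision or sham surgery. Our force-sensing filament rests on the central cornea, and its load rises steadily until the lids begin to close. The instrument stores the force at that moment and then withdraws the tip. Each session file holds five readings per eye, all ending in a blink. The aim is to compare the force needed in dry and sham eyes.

Analyze these thresholds in the ordinary way.

1. Accept the stored readings as pressure responses. Blinks on filament release can make a less responsive dry eye seem hypersensitive when they are counted with blinks during pressure. Here, each value is stored before withdrawal, so release blinks cannot contribute.
2. Average the five readings for each eye, because repeated touches are not independent samples.
3. Compare dry and sham averages, pairing eyes from the same rat to account for differences between animals. A higher threshold indicates lower mechanical sensitivity.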